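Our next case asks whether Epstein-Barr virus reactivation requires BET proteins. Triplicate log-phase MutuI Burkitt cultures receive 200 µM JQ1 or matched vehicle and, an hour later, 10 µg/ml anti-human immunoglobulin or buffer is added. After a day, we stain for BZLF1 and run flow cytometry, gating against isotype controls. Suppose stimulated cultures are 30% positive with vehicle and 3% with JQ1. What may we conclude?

The concentration stands out: 200 µM JQ1 is roughly 200 to 2,000 times the 0.1 to 1 µM normally used to displace BET proteins from chromatin. Burkitt cells depend on MYC, and even those ordinary doses can slow their growth. At 200 µM for a day, we should expect off-target effects and substantial toxicity, and the compound may also precipitate.

Could that account for a fall from 30% to 3%? It readily could. To become BZLF1-positive, a cell must signal through its B-cell receptor and then make new RNA and protein, all of which fail in sick or dying cells. Our controls do not separate these explanations. Matched vehicle accounts for the solvent, isotype gating for nonspecific staining, and triplicates for variability, but none tells us whether the treated cells could still respond to anything.

We may conclude only that this treatment reduced the BZLF1-positive fraction tenfold. We cannot conclude that reactivation requires BET proteins.

We should repeat the experiment with a titration from about 10 nM to 1 µM, including a fixable viability dye and absolute cell counts, and score BZLF1 among live cells. Alongside it, we should run the inactive enantiomer, (−)-JQ1, and check that receptor signalling remains intact. Suppression at submicromolar doses in viable cells, absent with the inactive enantiomer and reproduced by a structurally distinct BET inhibitor or BET depletion, would support the requirement.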